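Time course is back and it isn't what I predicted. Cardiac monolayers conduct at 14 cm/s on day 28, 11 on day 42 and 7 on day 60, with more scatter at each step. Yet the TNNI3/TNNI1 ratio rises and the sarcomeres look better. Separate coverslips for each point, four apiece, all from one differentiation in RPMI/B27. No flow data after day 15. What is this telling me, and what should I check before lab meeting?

My best bet is that non-myocytes are gradually overgrowing and interrupting the sheet while the cardiomyocytes themselves mature. RPMI/B27 doesn't stop fibroblast-like cells expanding, and patchy growth would explain both the slowing and the scatter. If you replated each set shortly before mapping, suspect age at dissociation too, since unpurified cells replated after about day 20 can form poorly connected clusters. Next likeliest is thinning or partial detachment on ageing matrix, followed by poorer electrical coupling or excitability.

Before lab meeting, I would check these:

- Look up each set's replating day. If these differ, age at dissociation is confounded with age at mapping.
- Reopen the maps and any brightfield images. Local delays and detours suggest non-myocytes, holes or poorly connected clusters, whereas uniform slowing suggests coupling or excitability. Confirm that temperature and pacing rate matched across sessions.
- Stain whatever coverslips remain from each age for cTnT, vimentin or TE-7, and DAPI. More cTnT-negative cells supports overgrowth, bare gaps indicate cell loss, and myocyte islands at unchanged purity suggest poor reconnection. This is the most decisive check.
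- Add Cx43 to look for reduced signal between myocytes.
- Run COL1A1, POSTN, TNNT2, GJA1 and SCN5A on leftover cDNA, if you have it. Your troponin ratio only reports on myocytes, so it cannot reveal overgrowth.

Next time, plate all coverslips together around day 15 and age them in place. The age limit may vary by line, so to test it, also plate a set on day 24 and map both on day 42. Use lactate selection for overgrowth, or improve the coating for detachment. If pure, intact sheets still slow, try a maturation medium. Collect cTnT flow data at every point.

Present this as slowing despite maturation in one differentiation, stating the replating days, with two more differentiations needed to establish that it repeats.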